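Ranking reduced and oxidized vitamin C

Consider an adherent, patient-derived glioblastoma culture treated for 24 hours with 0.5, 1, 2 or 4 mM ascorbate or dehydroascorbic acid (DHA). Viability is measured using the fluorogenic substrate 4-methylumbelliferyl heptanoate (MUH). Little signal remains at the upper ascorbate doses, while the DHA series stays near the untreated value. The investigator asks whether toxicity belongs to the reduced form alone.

Of the two curves, the uneventful one most needs confirmation. MUH reports esterase activity, an indirect measure of cell number. It readily detects ascorbate toxicity, yet may barely move when DHA leaves up to about half as much cell material. This behavior is known from only a few lines, and its cause is unproven, so each culture needs its own comparison.

Measure protein in the very wells used for MUH. Immediately after reading, give two cold PBS washes, followed by 30 minutes in 10% trichloroacetic acid at 4 °C. Rinse with water four times and dry. Stain for 10–30 minutes in 0.4% sulforhodamine B prepared in 1% acetic acid, and rinse with that solvent. Dry, extract with 10 mM Tris base, and record A520 − A620.

Normalize each assay as 100 × (treated − blank) / (untreated − blank). Include a separate 48-hour plate and count companion wells. Present both assays. If protein and counts fall moderately beneath a level MUH curve, DHA is active but weaker than ascorbate. Distinguishing death from slowed growth requires a dead-cell stain.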